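A virologist would reasonably take a broadly active envelope protein as a fixed standard for entry into cells. From my reading, though, certain lines exclude it while letting others in, probably by obstructing only its route. Scores divided by it then soar without any improvement in entry. A relative result can't reveal which of its two sides changed.

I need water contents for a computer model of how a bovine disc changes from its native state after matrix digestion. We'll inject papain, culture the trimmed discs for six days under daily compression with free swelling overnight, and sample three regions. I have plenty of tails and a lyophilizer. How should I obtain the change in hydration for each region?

Subtracting vehicle values would put those discs in the position of the trusted envelope. Their known weakness runs the other way: outer annulus can gain water in culture, while papain tissue stays about where it began. I would be programming in a water loss that never occurred. Other groups' experience is mixed, so I'll measure whether ours swell.

I'll distribute each animal's discs randomly among day 0, vehicle and papain, and sample day 0 before any culture. I'll take about 50 mg each of outer annulus, inner annulus and nucleus, weigh at once, and dry to constant mass. The model's native values will come from day 0, and its changes from papain minus day 0, with vehicle minus day 0 reported alongside to show what happens without enzyme.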